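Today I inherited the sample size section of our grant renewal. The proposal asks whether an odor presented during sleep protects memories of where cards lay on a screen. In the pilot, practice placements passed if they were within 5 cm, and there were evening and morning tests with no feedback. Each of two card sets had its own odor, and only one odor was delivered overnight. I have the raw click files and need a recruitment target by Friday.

The target depends on the effect size, so I must settle the outcome first. Our loose pass mark let people memorize slightly misplaced cards, and the odor presumably reactivates those placements. A card 4 cm off can move 0.9 cm sideways and be only 4.1 cm off. Powering on accuracy, even adjusted for evening error, could mean budgeting around an understated effect.

Since we are proposing stabilization, I'll prespecify drift, the Euclidean distance from each evening click to its morning counterpart. Morning distance from the true position stays as the secondary outcome.

After removing likely evening guesses and matching the sets on evening error, I'll pool them and confirm that most people's morning clicks lie nearer their evening clicks than the targets, on average. Failing that, I'll plan around accuracy.

Then I'll calculate uncued minus cued mean drift per person. The mean of those differences divided by their standard deviation feeds the power calculation. Pilot estimates are noisy and drift's advantage is unproven, so I'll show sample sizes for both outcomes and budget cautiously.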